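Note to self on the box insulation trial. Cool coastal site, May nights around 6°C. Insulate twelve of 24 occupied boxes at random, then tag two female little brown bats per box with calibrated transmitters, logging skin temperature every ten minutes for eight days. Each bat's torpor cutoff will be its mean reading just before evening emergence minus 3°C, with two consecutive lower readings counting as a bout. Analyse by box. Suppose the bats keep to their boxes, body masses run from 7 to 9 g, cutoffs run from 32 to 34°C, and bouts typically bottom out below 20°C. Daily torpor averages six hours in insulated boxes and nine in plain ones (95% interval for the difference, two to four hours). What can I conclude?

The boxes were assigned at random and analysed as the units, so a sunny position or an unusual colony is part of the chance variation your interval already allows for. The bats stayed put, which keeps the treatments separate. Masses of 7 to 9 g could influence individual torpor use, but give no reason to expect a systematic imbalance.

The more serious question is whether insulation changes the measurement as well as the bat. A skin transmitter feels some of the surrounding air, even when calibrated, so the same body temperature could read slightly higher in a warmer box. Each cutoff also comes from readings taken inside that box, so insulation might move the threshold itself.

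Your numbers limit how much either could matter. The cutoffs span only 2°C, while typical bouts fall at least 12°C below them. A bat cooling that far passes through the disputed range fairly quickly, and usually rewarms through it faster still. Shifting the line by a degree or two should therefore move each bout's boundaries by minutes or tens of minutes, which would struggle to account for three hours a day. I would worry much more if the bats hovered just under their cutoffs.

Ten-minute sampling and the two-reading rule could lose very brief dips, but those contribute little time and the rule applies to both groups. Both groups also carry the same tags. If insulated boxes retain more heat from roostmates, that is one way the treatment works, so it doesn't undermine the comparison.

I would conclude that insulation reduced daily torpor by about three hours, plausibly two to four, in female little brown bats at this site under these May conditions. I am confident of the direction and reasonably confident of the size, and would report it without further experiments. Just keep the claim to time in torpor, because staying warm longer can cost energy even in a better box, and these readings do not establish energy savings or improved reproduction.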